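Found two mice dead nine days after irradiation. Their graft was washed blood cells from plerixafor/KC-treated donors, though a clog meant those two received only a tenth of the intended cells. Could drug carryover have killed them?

Drug carryover is very unlikely. Those two most probably died of marrow failure because they received too few cells. Washing removes nearly all free plerixafor and KC, both clear within hours, and acute toxicity would have appeared soon after injection. Day nine fits the period when an inadequately rescued mouse succumbs to infection, bleeding or anaemia. Mobilized blood can be a marginal graft even at full dose, and the clog may have trapped more cells than you estimated.

The best check is the rest of the cohort. If the full-dose recipients stay well through the next two weeks, the short graft is a sufficient explanation. If they also decline, check donor mobilization and graft viability first, then infection and the radiation dose, particularly with a sensitive strain such as BALB/c. Tell the vet now and refrigerate the carcasses if they are still fresh, since empty marrow and haemorrhages would support graft failure. Check survivors twice daily, weigh them daily, provide wet food and apply your humane endpoints, as they are still in the risk period.

Next time, collect into adequate anticoagulant, lyse the red cells and wash in calcium-free PBS with 0.5% BSA and 2 mM EDTA. Resuspend in EDTA-free buffer, pass through a 40 µm strainer just before injection and count after filtering. Load each syringe from freshly mixed cells, giving 100 to 200 µl through a 27 gauge needle. If the suspension is stringy, treat it with DNase I in buffer containing magnesium and calcium without EDTA, because dying neutrophils release DNA that forms clumps.

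Prepare about 20% extra so that you can replace a failed injection that day. If you can't make up the dose, agree with the vet on rescue marrow or euthanasia. Where the design allows, adding about 200,000 congenically marked marrow cells protects recipients against a weak graft. Record these two as technical failures, since they say little about the mobilization regimen.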